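Can a handle change the thing it holds? Chemists identify a drug's RNA targets with probes that bond to them under light. A built-in capture tag can collect enough unrelated RNA to hide the real target, probably because the tag or its linker is slightly sticky.

Yeast geneticists add tags that destroy proteins on command. On one already weakened essential enzyme, the tag is lethal before any command is given, probably by lowering its activity further. Both handles act when they should be idle.

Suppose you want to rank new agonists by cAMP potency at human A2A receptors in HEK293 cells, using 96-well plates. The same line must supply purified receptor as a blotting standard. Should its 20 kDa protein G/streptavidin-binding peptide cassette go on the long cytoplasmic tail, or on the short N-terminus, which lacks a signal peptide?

Your cassette is also meant to be idle during the assay, but on the tail it hangs on the side of the membrane where G proteins dock. As with the yeast enzyme, activity suffers, and useful compounds could be dismissed as weak.

We recommend the N-terminus. Despite the tail's length, a cassette there costs about 20-fold in agonist potency, probably through poorer Gs coupling, while antagonist affinity stays normal. The N-terminal version signals like wild type without an added signal peptide. Before screening, run full CGS21680 curves on about three clones beside untagged cells of similar expression, and accept an EC50 ratio near one with a comparable maximum.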